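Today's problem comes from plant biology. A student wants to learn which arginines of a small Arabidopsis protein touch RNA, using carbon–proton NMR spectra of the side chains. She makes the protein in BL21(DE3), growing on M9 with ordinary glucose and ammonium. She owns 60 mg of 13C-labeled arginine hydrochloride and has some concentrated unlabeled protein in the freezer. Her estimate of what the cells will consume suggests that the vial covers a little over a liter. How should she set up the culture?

She should grow about half a liter. Let's see why.

Arginine inhibits its own synthesis, so it is tempting to supply just enough for the new cells and the product, usually 30–50 mg/L. But sketch incorporation against dose and you get a sigmoid. It stays low to about 40 mg/L, rises steeply, and exceeds 85% at 80–120 mg/L. Having glucose and ammonium available does not rescue the estimate. Some arginine may be diverted into polyamines, although that is unproven. What you must remember is that halving a good dose costs more than half the labeling, so you economize on volume.

First, convert to free arginine. Dividing 60 mg by 1.2 gives 50 mg. Had she bought a trifluoroacetate salt, she would need to convert it by cation exchange, eluting with dilute ammonia.

Second, fix the concentration. She can make 625 mL at the economical 80 mg/L, or 500 mL at a safer 100 mg/L.

Third, add the label when the OD600 is about 0.6, wait half an hour, induce, and harvest after about three hours at 37 °C.

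Fourth, measure what went in, because these doses have not held up in every laboratory. She records a 1H–13C HSQC of each protein, labeled and unlabeled. The methyls are at natural abundance in both, so their mean labeled-to-reference height ratio, s, corrects for concentration and scans. The arginine Cδ–Hδ peaks, near 43.5 and 3.1 ppm, each give a corresponding ratio, R. She discards those with noisy references and averages 0.011 × R/s, where 0.011 is the natural abundance of 13C. Deuteration at β and γ would shift the peaks about −0.2 ppm in carbon and could inflate their heights.

Finally, if she changes strain, density, induction time or solvent, she should test 40–160 mg/L in small cultures, fit a sigmoid, and take the lowest plateau dose.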